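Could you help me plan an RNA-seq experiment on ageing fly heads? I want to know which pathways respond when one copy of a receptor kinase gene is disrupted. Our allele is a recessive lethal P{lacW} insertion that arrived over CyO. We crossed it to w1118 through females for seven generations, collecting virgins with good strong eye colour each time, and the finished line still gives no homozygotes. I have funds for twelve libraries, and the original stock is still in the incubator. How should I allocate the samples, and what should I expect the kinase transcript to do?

Most people would sequence six carriers and six controls straight away, taking the lethality as proof of the allele and expecting half the transcript. However, your preference for strong eye colour may have removed the allele. A balanced chromosome can hold an unrecorded second mini-white insertion, which recombines away in females. The intended insertion can be the paler one, and both can be homozygous lethal. Settle the identity of the line before buying libraries.

1. Extract DNA from your line, the original stock and w1118. Run a junction PCR with one primer in the transposon and one in the kinase gene, a PCR internal to the transposon, and a genomic control.
2. If the original stock gives the junction product but your line gives only the internal and control products, you have followed another insertion. Restart from the original stock.
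3. During the new backcross, compare eyes among flies of one age and sex in every generation. Found a line from each shade, including the faintest. Genotype the founders after they breed, and choose by the junction product.
4. Any junction-positive line, including your present one, could hold both insertions. Keep crossing until carriers produce one pigmented shade, then genotype again.
5. Measure the kinase transcript by qPCR in heterozygotes and white-eyed siblings, starting with six biological replicates each. A real heterozygote may be only a quarter lower, which is about 0.4 cycles by ΔΔCt = −log2(expression ratio).
6. Sequence six verified carrier samples and six sibling samples, matched for age and sex. Keep any second-insertion line as an extra control when validating hits.

A wrong line can express the target about a third above normal, so finding expression changes would not authenticate it. Evidence for this problem comes from one stock, and your line may be fine. PCR will show whether the allele is present, although excluding a tightly linked or similarly coloured extra insertion requires copy-number measurement or mapping.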